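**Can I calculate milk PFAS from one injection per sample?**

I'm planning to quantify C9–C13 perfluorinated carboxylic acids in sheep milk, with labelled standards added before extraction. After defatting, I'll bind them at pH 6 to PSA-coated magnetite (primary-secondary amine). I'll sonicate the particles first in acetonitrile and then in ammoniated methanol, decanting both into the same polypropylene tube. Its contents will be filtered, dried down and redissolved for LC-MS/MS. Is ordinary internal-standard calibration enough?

Most people would start by calibrating the native-to-labelled peak area ratio and injecting each final extract once, and that is right for your setup.

The trouble with these particles arises when someone sonicates them in an organic solvent, calls it a wash and pours it away. After loading from defatted milk extract at pH 6, plain acetone elutes long-chain PFAS without any base, and acetonitrile and methanol release them as well. Collecting only the ammoniated methanol would then lose analyte.

You are putting both solvents into one tube. Whatever the acetonitrile releases reaches the instrument along with whatever comes off afterwards. You don't need to know how the PFAS divide between the two to calculate a concentration.

Read the amount from your calibration curve and divide by the mass of milk that received the standards. The labels correct for losses along the way, although that correction does not demonstrate complete elution. Include the usual blank and spiked milk in each batch, and keep fluoropolymers away from the samples. Go ahead with one pooled extract per sample.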